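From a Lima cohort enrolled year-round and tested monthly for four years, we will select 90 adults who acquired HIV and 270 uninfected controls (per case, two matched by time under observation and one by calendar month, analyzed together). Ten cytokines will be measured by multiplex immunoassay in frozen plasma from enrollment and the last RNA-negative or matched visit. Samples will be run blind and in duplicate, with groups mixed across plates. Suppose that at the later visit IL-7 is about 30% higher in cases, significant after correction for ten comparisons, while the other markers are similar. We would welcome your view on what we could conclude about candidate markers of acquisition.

My first question is whether the two matching schemes could manufacture a difference. Two thirds of the controls aren't matched on season, but year-round enrollment should scatter both groups across the calendar. A 30% gap would need a strong seasonal imbalance together with an even larger seasonal swing in IL-7, and I would expect respiratory infections or holiday drinking to disturb inflammatory markers too. Time in the study is matched for most controls. Neither looks large enough, and comparing cases with each control set separately would check both.

Next I think about the tube, the spin and the freezer. Anticoagulant choice, processing delays and residual platelets can alter measured IL-7, since platelets can release it during clotting or thawing. Mixing groups across plates wouldn't undo that. However, these samples were drawn before anyone knew who would become a case, so collection artifacts should mostly add noise. An extra thaw for retrospective RNA testing could affect cases selectively, which is worth checking in the records, but one thaw seems unlikely to raise IL-7 by 30% while sparing nine other analytes.

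Could some cases already have been infected? Some probably were, but systemic cytokine changes largely follow detectable viremia, and I wouldn't expect an isolated IL-7 rise.

I would conclude that higher plasma IL-7 shortly before diagnosis is a credible candidate marker of acquisition in this cohort. The enrollment samples will show whether it is longstanding or recent. It doesn't establish causation or useful individual prediction, so I would adjust for sexual exposure and other infections and seek independent confirmation. The other nine markers show no detectable association, although small effects remain possible.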